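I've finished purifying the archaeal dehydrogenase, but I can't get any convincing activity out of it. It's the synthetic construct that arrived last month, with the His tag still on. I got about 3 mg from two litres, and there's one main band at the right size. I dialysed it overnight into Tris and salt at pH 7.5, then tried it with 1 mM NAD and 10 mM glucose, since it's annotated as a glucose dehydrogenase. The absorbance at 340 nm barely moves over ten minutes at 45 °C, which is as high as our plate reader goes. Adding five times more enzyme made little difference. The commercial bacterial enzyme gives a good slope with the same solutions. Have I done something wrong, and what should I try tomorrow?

Probably not. Your control works, so I suspect this enzyme needs different conditions. Tomorrow, try 1 mM NADP first, since many archaeal glucose dehydrogenases prefer it, and check where your organism grows.

- For a thermophile, incubate at 60, 70 and 80 °C in a heat block for ten minutes, then chill, spin and read against enzyme-free blanks. Use HEPES, since Tris acidifies considerably when hot.
- For a halophile, dialysis may have unfolded it. Preincubate and assay in 2 to 3 M KCl, or repurify in high salt.
- Purification may have stripped its metal, so try 0.1 mM zinc and 10 mM magnesium.

If it stays flat, try 100 mM glucose, galactose and xylose with both cofactors, then check the catalytic residues against a characterised relative.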